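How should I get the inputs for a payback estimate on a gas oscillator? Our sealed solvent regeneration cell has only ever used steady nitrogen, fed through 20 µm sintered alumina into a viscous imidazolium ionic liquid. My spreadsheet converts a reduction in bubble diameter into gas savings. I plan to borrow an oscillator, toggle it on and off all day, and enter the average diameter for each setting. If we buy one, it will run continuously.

Your "off" average may not represent the process you have now. In such cells, steady bubbles can be smaller after oscillation, so toggling can erase half or more of the diameter difference and make payback look too slow.

Before connecting the borrowed unit, run a clean, dry diffuser steadily until size stabilizes, and record your baseline. Then measure oscillation at the same outlet flow. Keep subsequent "off" readings separate, with their times since switching, because no fixed wait is known to restore the original size. Base the purchase on the initial baseline versus the oscillating diameter.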